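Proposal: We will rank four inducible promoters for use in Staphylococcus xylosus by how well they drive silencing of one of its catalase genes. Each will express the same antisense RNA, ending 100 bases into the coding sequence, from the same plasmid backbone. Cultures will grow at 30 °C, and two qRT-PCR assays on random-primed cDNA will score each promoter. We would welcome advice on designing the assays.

Review: Your treatment touches one small part of a long molecule, and each assay will let another small part speak for the whole. Measurements that rest on one untested premise can match and still be wrong. Mouse geneticists meet this when blots and sequencing both indicate a clean gene replacement, although a duplication has kept an extra normal copy. Both expect normal sequence from the other chromosome anyway.

Here the tempting choice is two assays safely downstream of the antisense, both presuming that the entire message disappears. A good promoter could then be scored as useless twice. Antisense can deplete the signal where it binds and leave the remainder almost unchanged, perhaps because the cut-off RNA persists. Reports are mixed, so establish whether your gene behaves this way.

I would base the ranking on an amplicon that crosses the boundary, with one primer near +10 to +30 and the other near +160 to +200. The outer primer prevents exponential amplification of the antisense or its plasmid, which you should verify on chromosome-free plasmid. Put the second assay at +250 to +370 to see how far the loss extends, and do not average the two.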